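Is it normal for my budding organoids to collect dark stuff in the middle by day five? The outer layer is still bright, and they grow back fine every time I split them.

Yes, that's normal. The dark material is mostly dead cells and mucus. Intestinal epithelium renews itself every few days and sheds old cells into the lumen, and because an organoid is closed, they pile up in the middle. A bright outer layer, continued budding and good regrowth all indicate a healthy culture.

Keep feeding every two to three days and splitting around days five to seven, ideally before the centres become very dense and the organoids burst. Breaking them open releases the debris, and a gentle spin at about 100 to 200 g for three minutes leaves much of it in the supernatant. For imaging or RNA, day three or four usually gives cleaner samples.

You'd only need to change something if the outer layer itself turned dark or ragged, or the buds disappeared. In that case, split a day earlier, seed more thinly and make up fresh medium.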